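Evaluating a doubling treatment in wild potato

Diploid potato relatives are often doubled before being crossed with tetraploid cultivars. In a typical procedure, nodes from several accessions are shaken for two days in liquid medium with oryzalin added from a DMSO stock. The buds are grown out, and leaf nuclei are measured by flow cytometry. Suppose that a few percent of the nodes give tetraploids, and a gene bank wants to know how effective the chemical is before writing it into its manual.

A yield this low cannot be interpreted alone. Explants shaken with solvent can produce tetraploid and mixoploid shoots without any antimitotic, and starting from diploid axillary buds does not rule this out. The evidence is limited and the mechanism untested, so the background must be measured in the material at hand.

1. Give every accession a concurrent solvent-only control, with the same DMSO concentration, shaking, exposure time and subcultures. Keep it through to ploidy analysis. This step matters most, because a control scored only for survival reveals nothing about doubling.
2. Check untreated stock shoots for existing mixoploidy.
3. Make controls as large as treatments. If none of n screened shoots is polyploid, the upper 95% limit is about 3/n. Excluding a 5% background takes about 60 shoots, so start extra nodes to cover deaths.
4. Analyse one shoot per surviving explant by the same procedure throughout. Tally tetraploids, mixoploids and octoploids separately.
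5. Express tetraploid yield per starting explant and per survivor. Subtract control yield from treated yield, give a confidence interval, and use Fisher's exact test when counts are small. Compare mortality in the same way, as shaken controls can also suffer heavy losses.
6. Include several concentrations. Yield that rises with dose supports a drug effect, while a plateau far above the control may indicate saturation.

If the margin is poor, pilot continuous exposure on solid medium, which requires no shaking and only about 0.04% solvent. Ten weeks on 5 µM trifluralin is one starting point, and two days in 250 µM oryzalin is a liquid alternative. Both need testing in potato. Adopt whichever most exceeds its own control.

Existing low yields without controls should be recorded as polyploids recovered after treatment, with the chemical's contribution undetermined. Any stable tetraploids remain suitable for crossing.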